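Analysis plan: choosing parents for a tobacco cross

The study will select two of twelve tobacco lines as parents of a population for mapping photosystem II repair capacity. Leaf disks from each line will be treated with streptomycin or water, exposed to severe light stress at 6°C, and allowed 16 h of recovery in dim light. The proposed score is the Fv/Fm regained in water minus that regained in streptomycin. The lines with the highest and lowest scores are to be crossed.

The score will be interpreted together with pigment data. In detached tobacco leaves, streptomycin largely stops zeaxanthin epoxidation after severe light stress in the cold. A high score could therefore partly reflect zeaxanthin clearance in the water disks, and a cross chosen on it could map pigment turnover as well as repair.

For every line and treatment, separate disks will be sampled before exposure, at its end, and after 4 and 16 h of recovery. Each will be darkened for 5 min, measured for Fv/Fm and frozen in liquid nitrogen. Acetone extracts will be centrifuged, filtered and analyzed by reversed-phase HPLC for violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z). We will calculate the de-epoxidation state, DEPS = 100 × (Z + 0.5A)/(V + A + Z), and tabulate the streptomycin-minus-water difference beside each score. This identifies retention but does not correct the score for it.

We expect DEPS to stay higher with streptomycin. If it does in either candidate parent, we will define the trait for that cross as streptomycin-sensitive recovery and score DEPS alongside Fv/Fm in the progeny.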